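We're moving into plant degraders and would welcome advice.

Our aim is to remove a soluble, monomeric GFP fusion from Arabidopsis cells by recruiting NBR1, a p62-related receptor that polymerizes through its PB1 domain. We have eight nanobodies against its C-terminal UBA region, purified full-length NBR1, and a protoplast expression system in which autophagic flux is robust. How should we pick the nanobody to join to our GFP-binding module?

Insufficient autophagy would ordinarily be my first question, but your flux is already established.

You are, though, borrowing a protein whose activity draws on polymerization, and a recruiter can destroy that property without binding the polymerizing domain. Crowded cargo may compensate by gathering receptors itself, while dispersed cargo cannot. Your monomeric target could thus survive even with excellent binding, leading you to abandon NBR1 unnecessarily.

For p62, one UBA nanobody disrupts oligomers with PB1 intact, causing late elution near a PB1 mutant. Its degrader handles densely clustered targets but misses soluble ones. With the cause unknown, I can only suspect the same risk in NBR1, so screen all eight for preserved assembly.

Run NBR1 by size exclusion, alone and with each nanobody in saturating excess over subunits. Include a PB1 mutant that you've confirmed cannot polymerize. Collect through the free-nanobody peak, and use gels to see whether full-length NBR1 moves later. Advance candidates that co-elute with the large species and retain particles in negative stain, then compare their degraders with NBR1 fused directly to your GFP binder.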